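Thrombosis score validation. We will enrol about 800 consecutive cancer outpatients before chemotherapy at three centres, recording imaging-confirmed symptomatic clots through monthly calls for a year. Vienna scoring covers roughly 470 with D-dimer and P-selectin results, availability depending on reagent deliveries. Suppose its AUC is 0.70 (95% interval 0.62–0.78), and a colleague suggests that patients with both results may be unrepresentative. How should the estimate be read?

My first question is what separates the 470 scored patients from the other 330. If clinicians ordered the markers when they were worried, I would expect a different risk spectrum, and the AUC could shift. Here, though, availability depends on reagent deliveries, which have no evident connection with a patient's tumour or future clot. Enrolment is consecutive, and everyone gets the same calls and imaging confirmation. That looks close to random missingness, which costs precision without biasing the estimate.

Could deliveries stand in for something else? They might track centre or calendar period, so a well-supplied centre with many pancreatic cancers could be overrepresented. A different clot rate alone would cancel, since AUC compares the ranks of patients with and without clots. A different spread of risk wouldn't cancel. But to move the AUC by anything approaching the 0.08 on either side of this estimate, I would need both very uneven supply and markedly different patients or score performance between centres. Nothing given suggests that combination. Comparing scored and unscored patients by centre, enrolment date, tumour type, stage and clot incidence would answer the colleague cheaply.

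I would take a little more care if this AUC were set against another score calculated in all 800. Even chance differences between those groups could account for a gap of a few hundredths, so that comparison belongs in the same 470 patients. This doesn't undermine the Vienna estimate itself.

I would read 0.70 as a fair estimate of moderate discrimination for symptomatic clots in outpatients like those enrolled: a patient who develops a clot outranks one who doesn't about 70% of the time. The interval of 0.62 to 0.78 already reflects the smaller sample and runs from modest to fairly good performance. I would report the reason for the missing results and let the estimate stand, without discounting it for selection.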